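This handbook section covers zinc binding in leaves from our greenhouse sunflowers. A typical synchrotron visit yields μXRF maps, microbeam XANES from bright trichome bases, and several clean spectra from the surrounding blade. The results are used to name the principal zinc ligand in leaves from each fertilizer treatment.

1. Collect bulk XANES from matched leaves, frozen or intact, because fresh grinding can change zinc's ligands.
2. Compare trichome spectra with bulk, using shared standards and calibration. Clean blade points may themselves be enriched, so they can match trichomes while another ligand dominates overall.
3. Name the principal ligand from the bulk fit, since it includes dilute tissue. Evidence for such mismatches is limited, so check each treatment.
4. Lacking bulk data, give only local results with their loading, because whole-leaf speciation remains undetermined.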